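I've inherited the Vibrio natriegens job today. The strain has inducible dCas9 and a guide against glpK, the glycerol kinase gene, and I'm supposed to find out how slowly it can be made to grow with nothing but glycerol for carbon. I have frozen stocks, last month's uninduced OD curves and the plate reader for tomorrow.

These cells need GlpK to eat, so inducing straight away might just favor whichever ones repress it least. Waiting for early exponential growth could push the minimum rate almost twofold lower. I'll watch ln(OD) and dose as soon as it climbs linearly. I also need three doublings left to dilute the kinase, so last month's blanked plateau divided by eight is my upper limit. The precedent is slim, so I'll dose some wells at inoculation too, then compare the lowest moving-window slopes before glycerol is exhausted.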